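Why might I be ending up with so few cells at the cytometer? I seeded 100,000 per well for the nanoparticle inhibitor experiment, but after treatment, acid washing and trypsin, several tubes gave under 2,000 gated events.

Most likely you're washing the cells away before harvest, since acid washes and several uptake inhibitors both weaken attachment. Next I'd suspect incomplete trypsinisation or lost pellets, followed by a gate that misses acid-shifted cells.

To find out, take spare vehicle and inhibitor wells through the protocol, looking after treatment, washing and trypsin, and counting before and after the spin. Check your existing files too. Plenty of total events but few gated ones suggests damage or gating, while losses confined to one inhibitor suggest toxicity and call for a lower dose. Gaps in the time plot point to a clog.

For the next run, limit acid washing to two or three 30-second ice-cold rinses at about pH 3, added down the wall, and neutralise promptly. Coat with poly-D-lysine if cells lift. Rinse with calcium-free PBS before trypsin, because leftover acid or serum inhibits it, and confirm detachment under the microscope.

Quench with serum, spin once at 400 g for five minutes in a V-bottom plate or polypropylene tubes, and leave a little liquid over the pellet. Resuspend in 200 µL PBS with 2% serum, 2 mM EDTA and a viability dye, then acquire most of it, aiming for 10,000 live singlets.

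If cells still wash off, harvest them first and acid wash in suspension, pooling two wells per tube.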